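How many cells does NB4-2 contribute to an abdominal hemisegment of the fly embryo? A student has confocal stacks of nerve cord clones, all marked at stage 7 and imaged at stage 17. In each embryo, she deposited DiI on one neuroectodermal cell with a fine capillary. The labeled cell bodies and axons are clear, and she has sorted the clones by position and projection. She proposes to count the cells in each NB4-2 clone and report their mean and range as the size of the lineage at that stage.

The usual approach is to mark once, early, and equate clone size with lineage size. Its weakness is that it fails whenever the mark takes hold after the precursor has begun dividing. We can work out whether that matters here from how a clone forms.

Let N be the number of a neuroblast's descendants present at imaging, and let m be the number of those arising from divisions completed before it was marked. Only later progeny inherit the mark, so the visible count is C = N − m.

With heat-induced Flybow labeling, m is often above zero. Judging by the clones it produces, recombination occurs after delamination, frequently after the first division. NB4-2 clones then usually lack RP2, and covering late-delaminating lineages calls for a stage 11 cohort alongside one shocked at stages 5–8.

This student, however, put DiI directly on a neuroectodermal cell. The dye was in its membrane before it delaminated, and no recombination was needed. The first ganglion mother cell inherited label just as the later ones did. Thus m = 0 and C = N, and she can proceed as planned.

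1. Retain embryos in which one cell was labeled and the whole clone lies within the stack.
2. Confirm each NB4-2 assignment from cluster position and axon paths.
3. Count every labeled cell body once, following it through adjacent optical sections. Include RP2, even where it lies apart from the main cluster.
4. Add the counts and divide by the number of clones, n, to obtain the mean, ΣC/n.
5. Report that mean with the range, n, the segments and the stage.

The result describes the cells present at stage 17, which is what she asked for. She needs neither a later labeling session nor any allowance for unmarked first-born neurons.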